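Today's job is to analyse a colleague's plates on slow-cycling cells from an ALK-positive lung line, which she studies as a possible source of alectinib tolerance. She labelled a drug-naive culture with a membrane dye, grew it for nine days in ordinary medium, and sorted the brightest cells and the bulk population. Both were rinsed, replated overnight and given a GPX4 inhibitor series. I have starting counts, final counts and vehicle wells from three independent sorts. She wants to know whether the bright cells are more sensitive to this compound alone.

First I need to decide whether the vehicle wells are a fair baseline. With cells selected by prolonged alectinib exposure, I would hesitate, because ALK can stay suppressed after an overnight wash and make the next treatment a hidden combination. These cells were picked by dye retention from a culture that never received an inhibitor. There is no earlier inhibition to carry over, and a washout time course would have nothing to measure.

I'll go ahead with the ordinary analysis. For each sort, I'll divide treated counts by the mean vehicle count of the same population, fit the dose-response curves, and compare log IC50 values between bright and bulk cells, paired by sort. That assumes both curves cross 50%, which I'll see when I plot them. Since the populations may divide at different speeds, I'll also show change from starting counts to separate net cell loss from slower growth.

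If the bright cells consistently respond at lower doses, I'll tell her that they are more sensitive to the GPX4 inhibitor as a single agent.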